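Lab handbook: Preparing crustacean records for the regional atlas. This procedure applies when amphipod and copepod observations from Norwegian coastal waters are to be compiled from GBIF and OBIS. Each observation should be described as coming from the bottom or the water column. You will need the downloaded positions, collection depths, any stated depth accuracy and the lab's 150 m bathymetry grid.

Each pixel assigns one depth to ground that varies, so a valid sample can appear to be underground. In pooled northern European records, about half of those with a depth fall below their pixel's seafloor, which makes deletion a major change.

1. Randomly sample records with depths. Count known bottom dwellers and other taxa before and after pixel filtering, because losses differ between labs. A large fall in either group means the filter is more than minor cleaning.
2. In the full dataset, exclude records reported deeper than 500 m but positioned on that contour's shallow side. Expect very few, since shallower records cannot fail.
3. Compare the remaining depths with their pixels, allowing for stated accuracy. Label each record planktonic, benthic or below the seafloor, so the losses can be seen.
4. Flag and keep the last group, withholding it from habitat assignments. A mismatch doesn't reveal whether the depth, position or grid is wrong.
5. Enter the contour and pixel losses separately in the atlas methods, so readers see where records were lost.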